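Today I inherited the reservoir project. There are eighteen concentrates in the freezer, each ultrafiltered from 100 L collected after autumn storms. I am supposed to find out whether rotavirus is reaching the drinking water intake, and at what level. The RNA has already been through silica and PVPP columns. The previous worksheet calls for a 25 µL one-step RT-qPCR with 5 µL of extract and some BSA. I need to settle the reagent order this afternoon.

I will add T4 gene 32 protein to the master mix at 25 ng/µL final, alongside non-acetylated BSA at 400 ng/µL. Those 100 L samples will have concentrated humics, and some can get through both columns. With BSA alone, I could mistake suppressed reactions for an uncontaminated intake. The extra protein probably helps reverse transcription and may win back several cycles. It does not help in every lab, so I will spike rotavirus RNA into extracts and clean water and compare delays with and without it. Any negative still delayed beyond about two cycles stays inconclusive.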